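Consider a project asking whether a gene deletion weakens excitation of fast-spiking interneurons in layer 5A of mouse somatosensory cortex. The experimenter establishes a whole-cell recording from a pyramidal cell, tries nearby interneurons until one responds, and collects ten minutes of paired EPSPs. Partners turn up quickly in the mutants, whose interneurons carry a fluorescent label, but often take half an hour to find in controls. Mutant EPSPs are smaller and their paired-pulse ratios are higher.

The control pyramidal cells have been dialysed for longer before measurement begins. At the equivalent rat synapse, presynaptic dialysis appears to raise release even without a chelator, nearly doubling EPSPs over 20–30 minutes. Comparing group means could therefore turn search time into a phenotype.

That size applies to room-temperature slices with a gluconate internal, so remeasure it in both mouse genotypes. Log each break-in and deliver spike pairs every 7–10 seconds for 50 untreated minutes. Normalise five-sweep averages to the final ten minutes. Growth with fewer failures and a falling paired-pulse ratio (mean EPSP2 / mean EPSP1) suggests increasing release.

If responses drift, hold an interneuron for at least 45 minutes and patch a fresh connected pyramidal cell. Separately, keep the pyramidal cell and change the interneuron. Whichever replacement restarts the drift marks the likely source. Related synapses cannot settle this, since rat layer 2/3 inputs stay stable.

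Compare genotypes at matched times from that cell's break-in, both early and at plateau. Early values probably better reflect the intact synapse.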